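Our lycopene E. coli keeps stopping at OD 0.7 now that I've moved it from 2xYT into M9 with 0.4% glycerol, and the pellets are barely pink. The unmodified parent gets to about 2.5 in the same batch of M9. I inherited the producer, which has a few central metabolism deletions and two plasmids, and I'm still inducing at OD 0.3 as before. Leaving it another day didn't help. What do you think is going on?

My best bet is that the deletions leave it needing something that 2xYT supplied, so it grows on carryover and then stops. Next is induction burden, since 0.7 is about one doubling after you induce, and cells in M9 have much less capacity to spare. Either would give pale pellets.

To separate them, wash the cells and start at OD 0.05 in plain M9 glycerol, M9 with 0.2% casamino acids, and M9 with 0.1% yeast extract, each with and without inducer. Keep both antibiotics in, and add thiamine and trace metals throughout, since the native isoprenoid pathway needs iron. If everything grows, those additions were probably the fix.

If the uninduced culture also stalls and supplements rescue it, the problem is nutritional. Get the exact genotype, because it may tell you what to add. For example, aceE mutants need acetate and ppc mutants need succinate or similar, at about 1 to 2 g/L. Rescue by casamino acids suggests an amino acid or TCA intermediate, while rescue by yeast extract alone suggests a vitamin or nucleobase.

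If only induced cultures stall, induce around OD 0.8 to 1 with a fifth to a tenth of the inducer, and drop to 28 to 30°C, which usually helps lycopene too.

Should you need pigment in the meantime, grow in 2xYT, then resuspend densely in M9 glycerol with casamino acids and induce there.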